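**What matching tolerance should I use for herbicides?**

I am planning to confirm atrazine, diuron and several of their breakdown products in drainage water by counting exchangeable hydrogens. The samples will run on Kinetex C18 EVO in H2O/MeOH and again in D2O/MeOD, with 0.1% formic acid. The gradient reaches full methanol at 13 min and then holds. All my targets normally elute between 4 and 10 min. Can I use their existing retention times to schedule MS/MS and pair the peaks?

Yes, use the times you already have. Compounds that elute during a fast gradient typically move by a few tenths of a minute or less when you change to D2O/MeOD.

The case that calls for a different schedule involves long-tailed anionic surfactants that ordinarily come off in the final methanol hold. On your column, those can turn up as much as about 10 min earlier, close to where the gradient finishes. Your last target elutes 3 min before the hold even begins, so your list falls within the ordinary case. Much wider windows would only add competing precursors and more opportunities for false pairs.

Center a 0.4 min window on each existing retention time. Enter the masses expected after exchange, remembering that a positive ion formed by adding a deuteron gains 1.0063 for each exchangeable hydrogen and another 1.0063 for the charge carrier. If a partner fails to match, look at its extracted chromatogram by hand. Go ahead with your normal schedule for the whole list.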